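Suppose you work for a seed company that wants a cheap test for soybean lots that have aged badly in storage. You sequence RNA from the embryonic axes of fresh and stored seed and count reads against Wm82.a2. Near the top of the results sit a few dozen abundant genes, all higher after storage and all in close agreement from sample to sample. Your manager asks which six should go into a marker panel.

Now, why might dozens of genes agree so well? They might all be measuring the same thing. This annotation treats dozens of pieces of ribosomal DNA as ordinary genes. Let a little more rRNA through from the stored seed, and up they all go. They're abundant, they're significant, and they have separate locus names, so your usual filters wave them past. Your six markers could be six readings of leftover rRNA.

So before ordering primers, run barrnap on the genome and intersect its rRNA predictions with your gene coordinates. Also compare the transcripts with nuclear, plastid and mitochondrial rRNAs, starting around 90% identity over 100 bases. Count the matches separately. They could be as much as a third of your rising genes, but that figure rests on little evidence, so get your own. Take them out, normalize again and retest.

Then ask whether each surviving candidate follows the rRNA share of reads among the fresh lots alone, and among the stored lots alone. If it does, be suspicious. Could storage really change rRNA? Certainly, but you'd need a separate assay on unselected RNA to show it.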